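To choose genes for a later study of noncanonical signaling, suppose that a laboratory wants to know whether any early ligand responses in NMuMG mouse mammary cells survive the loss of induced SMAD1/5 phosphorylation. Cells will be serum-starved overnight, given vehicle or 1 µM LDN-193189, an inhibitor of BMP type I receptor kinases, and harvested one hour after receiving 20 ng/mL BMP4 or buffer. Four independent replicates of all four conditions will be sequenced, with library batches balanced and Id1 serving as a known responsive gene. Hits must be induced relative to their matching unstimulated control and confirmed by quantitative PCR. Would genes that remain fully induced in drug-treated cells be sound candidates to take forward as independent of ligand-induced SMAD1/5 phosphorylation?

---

Everything depends on whether the inhibitor actually removes the phosphorylation that this ligand induces. BMP4 signals to SMAD1/5 mainly through the type I receptors ALK3 and ALK6, with a possible contribution from ALK2. LDN-193189 inhibits these kinases, and 1 µM is well above the concentrations needed to suppress BMP signaling in cells. A little residual activity might sustain a very sensitive gene, but it is unlikely to preserve full induction while Id1, itself a sensitive direct target, loses its response. We therefore have a useful check on the blockade within the experiment.

At this dose the drug can also affect other kinases, and it will suppress any basal BMP signaling left after starvation. Either could shift starting expression. Because we compare drug plus BMP4 against drug plus buffer, though, a transcript raised by the compound alone will not count as a ligand response. Harvesting at one hour also leaves little time for secondary signals to be produced and act.

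We should consider, too, that blocking the receptor kinase removes any noncanonical signaling that needs the same kinase. Some responses that are truly independent of SMAD1/5 could disappear, and our list may be short or empty. That limits what we could say about genes that are lost, but it does not undermine genes that survive, and those are the ones we are selecting.

With thousands of genes tested and few true survivors expected, chance hits are the remaining concern. Four independent replicates and balanced library batches limit these, and we require positive evidence of induction under the drug, followed by quantitative PCR. Noise would have to imitate a full response consistently to get through.

Genes that remain fully induced would be sound candidates for independence from ligand-induced SMAD1/5 phosphorylation. I am reasonably sure of that interpretation, even though there may be few such genes to find. The laboratory can run the screen as designed and take its confirmed hits forward.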